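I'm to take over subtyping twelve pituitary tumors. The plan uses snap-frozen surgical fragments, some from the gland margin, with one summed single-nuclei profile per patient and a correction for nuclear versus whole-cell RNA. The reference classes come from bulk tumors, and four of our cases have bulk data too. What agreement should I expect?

The obvious concern, that nuclei hold different transcripts from whole cells, already has its correction.

Less obvious is that I'm using a collection of extracted parts as a likeness of the whole. Sampling and extraction favor some parts, so the likeness may be skewed toward whatever came out most readily.

Margin fragments could supply plenty of normal endocrine nuclei. I'd expect broad agreement, with perhaps a few tumors leaning toward references that contain normal gland. I might misread those as belonging to another lineage. For pituitary this is only a suspicion: altered proportions are a probable explanation at best, and labs disagree about the effect.

I'll base my main calls on neoplastic nuclei alone, bulk reference notwithstanding. I'll identify them by markers, plus copy-number changes where present, sum their raw counts, and process an all-nuclei set alongside. The four bulk cases should indicate which construction agrees better. For any call that changes, I'll look at which normal cells were abundant.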